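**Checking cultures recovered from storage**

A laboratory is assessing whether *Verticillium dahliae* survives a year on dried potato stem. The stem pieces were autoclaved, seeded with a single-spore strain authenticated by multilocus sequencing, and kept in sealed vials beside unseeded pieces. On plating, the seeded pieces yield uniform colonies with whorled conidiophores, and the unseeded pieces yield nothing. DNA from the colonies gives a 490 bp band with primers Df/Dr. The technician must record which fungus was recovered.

A hasty report of "presumptive *V. dahliae*", prompted by the potato tissue and the choice of primers, would understate what is known about these cultures.

That caution belongs to isolates of unknown origin. Potato from the field can carry *Gibellulopsis nigrescens*, which resembles *V. dahliae* and can give the same Df/Dr band. The primers can also amplify *V. isaacii* and *V. longisporum* A1/D1. A field isolate therefore remains presumptive, however well its host and appearance fit, until its ITS has been sequenced and placed among authenticated references and an A1f/A1r test has excluded *V. longisporum*.

For that error to occur, however, another fungus must have had a way onto the plate. Here, autoclaving killed the original inhabitants of the stems, the only organism added had already been identified by sequence, and the vials stayed sealed. The sterile unseeded pieces support this account. The PCR merely checks the recovery of a known strain, so the ordinary procedure is sufficient.

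1. Match each plate to its vial and strain record, because the name rests on that chain of labels.
2. Confirm that the unseeded plates remain clear for the whole incubation, so that slow survivors of sterilisation have time to appear.
3. Inspect the recovered colonies for uniform growth consistent with the parent. Sparse microsclerotia are no reason for rejection, since their production can decline in culture.
4. Check that parent DNA gave the 490 bp band, that the no-template control gave none, and that the sample bands line up with the parent's.
5. Record the cultures as *V. dahliae* under the original strain number, with the storage time and the number of pieces that yielded growth.

No new sequencing is needed. Growth from an unseeded piece, a broken seal or an unfamiliar colony would reopen the question. Without any of these, the technician can report that the strain survived the year.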